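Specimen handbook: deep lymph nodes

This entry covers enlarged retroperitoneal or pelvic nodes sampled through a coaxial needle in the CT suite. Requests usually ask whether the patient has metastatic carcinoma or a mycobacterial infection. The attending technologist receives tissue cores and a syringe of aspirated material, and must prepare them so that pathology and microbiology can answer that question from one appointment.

1. Fix two or three cores in 10% formalin, because they remain the best single specimen for cancer. If lymphoma is possible, ask first about fresh material for flow cytometry.
2. Have the operator aspirate through the introducer with a 10 mL syringe immediately before it comes out. This avoids another needle and can succeed after failed coring in a stable patient.
3. Separate sterile portions for culture and tuberculosis PCR first, because formalin kills organisms. Use volumes agreed with both laboratories.
4. **Always put the leftover aspirate in formalin for a cell block.** Even intact cores can bypass tumor, and culturing the entire syringe wastes a second chance to find it. Though less sensitive, the block picks up different cancers.
5. Record malignancy in either sample as positive. Flag suspicious nodes for further workup even when cultures grow, since infection and cancer can coexist.
6. Audit the proportion of confirmed cancers seen only in the block. Misses may fall by about half in lung biopsy, but that rests on limited evidence, and nodes may behave differently.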